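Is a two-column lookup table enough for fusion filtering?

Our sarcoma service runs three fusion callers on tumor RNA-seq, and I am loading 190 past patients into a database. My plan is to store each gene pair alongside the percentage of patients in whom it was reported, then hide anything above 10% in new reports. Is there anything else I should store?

Best answer: Store the patient, sample and caller behind every detection, including new ones. Otherwise, a single noisy tool can push a true fusion over 10% and hide it from your reports. Keep pairs that two callers find in the same sample, and only then apply the cutoff, using the number of past patients with such agreement divided by 190. Make sure real drivers fall well below that cutoff. When a pair recurs in only one tool, discount that tool and examine the other two. This counting rule is not well validated, so try it on held-out confirmed cases.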